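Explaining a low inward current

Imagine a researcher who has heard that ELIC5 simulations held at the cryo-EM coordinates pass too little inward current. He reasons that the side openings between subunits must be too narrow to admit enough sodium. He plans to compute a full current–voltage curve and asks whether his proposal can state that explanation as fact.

He can call it likely, but no more. With deposited coordinates, inward conductance is about fourfold low, and the extracellular domain is responsible. Na+ trapping at acidic sites remains an alternative to narrow fenestrations.

The remedy holds either way. Relaxing ELIC5 for about 1 µs without voltage or backbone restraints, then restraining it to still-open snapshots, restores inward conductance and more than halves the rectification ratio, although outward conductance overshoots. He should adopt that procedure for his curve and present fenestration width as his hypothesis.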